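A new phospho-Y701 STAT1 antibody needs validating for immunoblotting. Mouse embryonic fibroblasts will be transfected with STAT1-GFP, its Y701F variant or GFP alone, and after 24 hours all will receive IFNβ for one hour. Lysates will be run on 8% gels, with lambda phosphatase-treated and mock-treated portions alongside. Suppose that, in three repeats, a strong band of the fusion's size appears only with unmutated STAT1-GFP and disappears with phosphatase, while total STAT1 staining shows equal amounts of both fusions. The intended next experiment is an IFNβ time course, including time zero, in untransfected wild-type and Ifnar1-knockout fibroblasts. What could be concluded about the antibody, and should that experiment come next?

During the day after transfection, STAT1-GFP accumulates, probably well above the level of the native protein. Plasmid DNA may provoke some interferon release during that wait, but every dish then receives IFNβ, and no claim about induction rests on this blot. Receptor-associated kinases phosphorylate the fusion at Y701, while the Y701F protein cannot accept that phosphate. On an 8% gel, both run near 120 kDa, well clear of endogenous STAT1 at 84 and 91 kDa.

The missing mutant band cannot be blamed on poor expression, since total STAT1 staining is equal. The antibody might have needed the unmodified tyrosine, but then phosphatase would not erase its signal. Protein could degrade or lose phosphate while the lysate incubates, but the mock portion sits through the same wait and keeps its band. An unrelated interferon-responsive protein of that size would also appear with GFP alone. Together, the results would strongly support recognition of STAT1 that depends on phosphorylation at Y701, under these blotting conditions.

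What remains open is how well the antibody performs at native abundance. Endogenous STAT1 should be phosphorylated in all three transfections, so a lower, phosphatase-sensitive band in every stimulated sample would be expected and would not undermine the result. The stated observation concerns only the fusion, and establishes neither endogenous sensitivity nor freedom from cross-reaction with other phosphorylated STATs near 90 kDa.

The proposed experiment takes up the practical question directly. Untransfected cells are free of both overexpression and plasmid responses, time zero supplies the baseline, and the knockout shows whether any induced band requires the receptor. Knockout cells may contain less STAT1 because they lack tonic interferon signalling, but that does not change the expectation of no induction. A separate sensitivity pilot would merely duplicate the wild-type samples. The antibody has earned its next test, and the time course should go ahead as planned.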